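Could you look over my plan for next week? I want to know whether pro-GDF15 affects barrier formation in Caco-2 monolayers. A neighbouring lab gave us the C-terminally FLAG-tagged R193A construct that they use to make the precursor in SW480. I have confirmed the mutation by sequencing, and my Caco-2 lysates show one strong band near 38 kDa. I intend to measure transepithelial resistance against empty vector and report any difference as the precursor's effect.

Blot the medium first, because R193A still yields mature-sized GDF15 in Caco-2. Proteases differ between lines, and a second convertase motif at residues 209–212 is a possible, untested explanation. Lysates show almost only precursor even with wild type.

Express empty vector, wild type and mutant in both Caco-2 and SW480, then probe reduced medium for FLAG. Within each line, compare the processed fraction: mature signal (12–15 kDa) divided by mature plus precursor signal (35–40 kDa). Credit resistance changes to the precursor only if mature protein is negligible. Otherwise, change the line or construct.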